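A malaria parasite wears a dense coat made of one protein repeated over and over. Put that protein on beads, and you need much more antibody to get white cells to engulf them. The natural packing may be the reason, although handling could contribute.

Or lift a short DNA repeat out of its promoter. A mutant activator that works well on the whole promoter can barely use the repeat alone, possibly for want of neighbouring factors. In each case, the extracted part performs below the whole.

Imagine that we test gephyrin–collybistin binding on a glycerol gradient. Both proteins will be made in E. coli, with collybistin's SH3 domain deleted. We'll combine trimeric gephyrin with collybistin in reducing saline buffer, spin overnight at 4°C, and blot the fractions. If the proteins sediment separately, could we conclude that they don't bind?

Notice that we've extracted parts again, and so given up whatever contacts their surroundings provide. Our trimer is the coated bead, without native packing or a membrane, and a weak complex has all night to fall apart. We could be rejecting a true partner.

On gradients this remains a suspicion. On size exclusion columns, however, trimers and SH3-lacking collybistin do run apart, probably because gephyrin's E domains must dimerize. Their assembly, apparently above 5 MDa, takes higher oligomers or brain lipids, ideally both. So keep gephyrin's 1.2 MDa fraction, and test both pools with and without brain lipid micelles, using 17 µM of each component and single-protein controls. If support was missing, restoring it should make the proteins sediment together, so sample the pellet too.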